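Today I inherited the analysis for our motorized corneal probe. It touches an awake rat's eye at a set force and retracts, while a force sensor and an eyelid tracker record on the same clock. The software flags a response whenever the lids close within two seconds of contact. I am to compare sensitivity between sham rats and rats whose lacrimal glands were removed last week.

These flags arise from a timer that keeps running after the probe retracts, so they can include release blinks. A week after excision, those can be frequent enough to make weakened pressure responses look like hypersensitivity.

I will use the force trace to locate contact and separation, then define sensitivity as the percentage of valid trials with closure beginning between them. Trials with closure only just after separation get their own percentage, and I will report the sum too. Evidence is slim, so I will check whether these scores diverge on our rig.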